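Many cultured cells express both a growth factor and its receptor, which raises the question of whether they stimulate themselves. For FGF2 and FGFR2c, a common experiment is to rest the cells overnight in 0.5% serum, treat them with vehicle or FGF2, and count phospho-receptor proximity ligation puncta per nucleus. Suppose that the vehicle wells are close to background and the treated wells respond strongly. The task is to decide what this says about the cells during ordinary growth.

The overnight rest may have removed the very ligand under investigation. Some cells need serum to maintain their FGF2, yet their receptors still respond to added ligand after starvation. The result can be a false negative with a convincing positive control.

Make 10% serum the main condition, and run 16 hours in 0.5% serum in parallel. In each, compare vehicle, FGF2, an FGFR inhibitor, and FGF2 plus inhibitor. Stain for endogenous FGF2 under both conditions in wells that received no ligand.

High, inhibitor-sensitive basal signal together with cellular FGF2 is consistent with a loop. If starvation lowers both, and added FGF2 restores phosphorylation, suspect that starvation interrupted it. Because serum may also supply activators, use neutralization to identify the ligand and knockdown to establish its source.

Evidence for this masking comes from a single endometrial cancer line, and results elsewhere are mixed, with some FGF loops persisting without serum. Let the paired measurements decide for your cells. Where ligand is preserved, low serum remains a useful, cleaner condition.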